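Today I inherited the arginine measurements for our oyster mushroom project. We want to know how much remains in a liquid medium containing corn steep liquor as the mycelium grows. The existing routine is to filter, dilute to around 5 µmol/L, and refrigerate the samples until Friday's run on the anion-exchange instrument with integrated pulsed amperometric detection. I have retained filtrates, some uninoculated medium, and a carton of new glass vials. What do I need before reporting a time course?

My instinct is to worry about losing arginine on the glass, but the likelier error is upward. Arginine comes off this column almost immediately, together with something that unwashed glass seems to release. That contribution is around half a micromole per liter initially and can reach two or three after a week in the refrigerator. My oldest samples could read half again too high, and Friday's standards would not compensate.

First, then, I'll put samples, standards, and blanks in polypropylene. A small, steady negative signal there won't surprise me. If I must use glass, I'll soak it in detergent for 12 hours, rinse it thoroughly with pure water, and dry it at 80 °C. That cleans up fresh blanks, but I can't assume it lasts through storage.

Second, I'll inject water from every vial type, fresh and after my longest hold. The evidence is thin and the substance unknown, so I need my own apparent arginine value, b. Bias is roughly 100 × b/C percent for a true in-vial concentration C. Staying under 5% means C above 20b, so my present dilution needs b below 0.25 µmol/L.

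Third, I'll verify a working range, probably 1.5–30 µmol/L with a quadratic fit, and dilute into it. I'll rerun standards regularly because the electrode's response falls within days.

Fourth, I'll run uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery. Neither matching retention times nor tight replicates will prove that the peak is pure.

Finally, I'll check any medium peak independently. Corn steep liquor can mimic millimolar arginine, and I can't subtract a constant because the fungus might consume the interferent. Reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection, separates arginine from the early peaks and makes the vial bias negligible. Its quantification limit is about 10 µmol/L rather than 0.3, so I'd dilute less.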